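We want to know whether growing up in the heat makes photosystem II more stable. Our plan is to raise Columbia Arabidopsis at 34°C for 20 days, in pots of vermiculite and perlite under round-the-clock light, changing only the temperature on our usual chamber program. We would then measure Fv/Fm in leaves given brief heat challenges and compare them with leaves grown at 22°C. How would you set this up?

A quick run could yield stalled plants with poor fluorescence, which you might misread as proof that Columbia cannot acclimate to 34°C. Keeping it growing for weeks above about 32°C takes around 80% relative humidity or more, although that figure is only a rule of thumb from experience. Add that humidity to your program and verify it beside the leaves. If doing so is expensive, first try a few seedlings for 20 days at 34°C with your usual care, with sub-irrigation, and with humid air. Count new leaves, and humidify unless a simpler treatment does as well.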